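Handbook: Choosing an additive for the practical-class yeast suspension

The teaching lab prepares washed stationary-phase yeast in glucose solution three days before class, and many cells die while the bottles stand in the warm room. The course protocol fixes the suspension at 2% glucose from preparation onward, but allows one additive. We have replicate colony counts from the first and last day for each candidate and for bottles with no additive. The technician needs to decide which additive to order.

Testing only at 2% glucose misleads when the question is whether a substance can protect at all, since rescue that is large near 10 mM may disappear at 110 mM. These bottles, however, will always contain 2%. The test concentration is the concentration of use, so rank the additives from the existing counts.

1. Divide each bottle's last-day viable count by its first-day count. This removes differences in how many cells were added.
2. Take log10 of each additive's survival divided by survival without additive, and attach a confidence interval. This shows whether the gain exceeds variation between preparations.
3. Order the additive that reliably leaves enough live cells and does not interfere with the exercise. Let price decide between close candidates, because small differences in rank may be noise.
4. Set the failures aside without a glucose titration. An additive that worked only in weaker sugar would be of no use to this class.
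5. Record the glucose concentration with the decision, so that later readers know which conditions it covers.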